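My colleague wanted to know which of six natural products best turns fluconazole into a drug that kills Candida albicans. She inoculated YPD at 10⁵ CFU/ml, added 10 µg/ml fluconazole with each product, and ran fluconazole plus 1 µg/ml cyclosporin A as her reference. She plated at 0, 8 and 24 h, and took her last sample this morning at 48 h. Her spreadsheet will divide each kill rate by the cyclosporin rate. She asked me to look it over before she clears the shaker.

The sampling stops at 48 h, and the reference is a combination whose survivors can be proliferating by 72 h. Cyclosporin A is a benchmark for early killing only. Two products could match its rate and receive the same score, even though one allows recovery and the other holds counts at the detection limit.

I advised her to keep every flask, including the clear ones, and sample again tomorrow. She should wash the cells and spread 100 µl undiluted on drug-free agar, which detects 10 CFU/ml, alongside a wide dilution series to catch regrowth.

Her ranking column should become log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), with three logs counting as fungicidal. Products below detection tie. Separate columns can hold the 24 h kill and the log rise from the lowest count to the last, judged against replicate scatter.

Beating a regrown cyclosporin culture proves little, so her repeat could include fluconazole with 15 µg/ml brefeldin A as a sustained benchmark. Evidence for that contrast is narrow, and running both references will test it in her strain.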